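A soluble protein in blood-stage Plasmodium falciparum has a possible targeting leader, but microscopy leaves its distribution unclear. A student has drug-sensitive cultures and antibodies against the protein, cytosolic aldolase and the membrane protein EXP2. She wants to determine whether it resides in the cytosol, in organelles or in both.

Proteins leave a permeabilized parasite with differing ease, so a pellet holds both organellar protein and any cytosolic protein that failed to escape.

**How should she separate the pools?**

She should give synchronized trophozoites (30–34 h, normal-sodium medium) 0, 100 nM or 1 µM KAE609 for 2 h, sensitizing their plasma membranes to saponin. She then adds 0.05% saponin, previously validated for drug-dependent aldolase release, washes twice and blots matched pellets. Leftover aldolase should prompt stage and saponin checks before any dose increase.

**If aldolase disappears at 100 nM, why continue to 1 µM?**

Her protein might need the higher dose to escape and would otherwise look organellar. Neither aldolase nor growth EC50 predicts that requirement. Mitochondrial and apicoplast signals can withstand 1 µM.

**What can she conclude?**

She divides target/EXP2 at 1 µM by target/EXP2 without drug. Zero supports a cytosolic location, while a remainder suggests organelles or membranes. Since the dose is not broadly validated, quoting a percentage requires a plateau across doses, retained luminal markers and, ideally, complete release of a leaderless version.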